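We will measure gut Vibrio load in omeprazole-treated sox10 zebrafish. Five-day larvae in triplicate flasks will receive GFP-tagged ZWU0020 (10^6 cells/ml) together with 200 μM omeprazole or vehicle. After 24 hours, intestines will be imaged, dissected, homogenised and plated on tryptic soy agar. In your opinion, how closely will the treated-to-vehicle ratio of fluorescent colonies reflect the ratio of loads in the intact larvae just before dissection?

Each colony count equals the original load multiplied by the fraction recovered and able to form a colony. Losses during dissection, homogenisation and plating cancel in the ratio unless omeprazole changes that fraction.

One possible difference is fluorescence. Omeprazole may alter intestinal pH, and GFP dims in acid, so image brightness could differ at equal loads. Colonies, however, make fresh GFP on identical agar, which erases that difference. Substantial drug-dependent loss of the tag within 24 hours is also unlikely.

A second is drug carried onto the plates. A larval intestine occupies roughly ten nanolitres, so homogenising it in a few hundred microlitres dilutes its contents more than ten-thousandfold. That takes 200 μM to around 10 nM before further dilution. Even hundredfold accumulation in the tissue would be unlikely to inhibit growth.

A third is the physical state of the bacteria, since clumps yield single colonies and free cells can leak during dissection. A twofold error would require recovery in one group to be half that in the other. ZWU0020 lives mainly as motile, individual cells, homogenisation disperses loose clusters, and both groups share the sox10 motility defect. A difference that large is unlikely, and a major shift in aggregation or location would show in the images.

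The colony ratio should therefore closely reflect the ratio of viable intestinal loads just before dissection, roughly within a few tens of percent from handling and counting, given equally rinsed and promptly processed larvae. Absolute counts may run somewhat low, but that shortfall should largely cancel.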